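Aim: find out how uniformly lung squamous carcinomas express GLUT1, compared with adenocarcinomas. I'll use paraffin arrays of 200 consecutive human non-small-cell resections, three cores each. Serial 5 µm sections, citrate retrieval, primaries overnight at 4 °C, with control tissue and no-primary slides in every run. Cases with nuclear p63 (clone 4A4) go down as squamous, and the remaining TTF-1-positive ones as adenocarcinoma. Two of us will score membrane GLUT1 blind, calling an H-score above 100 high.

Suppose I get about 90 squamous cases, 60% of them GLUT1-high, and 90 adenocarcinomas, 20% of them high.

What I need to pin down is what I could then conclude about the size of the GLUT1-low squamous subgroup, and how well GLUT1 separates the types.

At face value, 36 of 90 squamous tumours (40%) are GLUT1-low, and GLUT1 separates the types only moderately, with 60% sensitivity and 80% specificity.

However, 4A4 also stains roughly 15–30% of lung adenocarcinomas, often focally, and my rule calls these squamous even when they are TTF-1-positive. If my 90 adenocarcinomas are the p63-negative remainder, about 16–39 more are sitting in the squamous group. Assuming 80% of those are GLUT1-low, they supply about 13–31 of the 36 low cases. The true GLUT1-low share of squamous tumours would then be roughly 10–30%, and sensitivity roughly 70–90%, with specificity little changed.

That is enough to change both conclusions: 40% probably overstates the subgroup, and GLUT1 probably separates the types better than it appears to. Before quoting either figure, I'll stain a serial section for p40, require diffuse staining for a squamous call, and review the p63/TTF-1 double positives by morphology as probable adenocarcinomas, blind to GLUT1.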